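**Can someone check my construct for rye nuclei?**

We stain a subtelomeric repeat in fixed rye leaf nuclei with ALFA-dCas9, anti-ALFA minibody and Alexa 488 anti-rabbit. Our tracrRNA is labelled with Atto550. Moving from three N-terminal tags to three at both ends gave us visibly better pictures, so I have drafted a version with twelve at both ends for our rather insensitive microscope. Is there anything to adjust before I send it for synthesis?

Cut it back to six per end. The gain you noticed continues, roughly in step with tag number, only as far as twelve tags altogether. Your draft has twenty-four, where you should expect dimmer labelling and increased background, possibly because dCas9 no longer works as well. Six per end should be about twice as bright as your present protein.

The order is six ALFA tags, dCas9, six ALFA tags and then a histidine tag. Five-residue glycine-serine linkers between the tags are fine, although they contribute no detectable signal and cannot substitute for copies.

This is the best known arrangement, but it has little support outside a plant centromere repeat, and totals between twelve and twenty-four are unexplored. Verify it on your rye by applying equal concentrations of the current and new proteins. Score 25 to 50 nuclei apiece as (green foci − green background) / (red foci − red background), with both backgrounds read from spot-free nuclear regions. Also compare plain intensities and haze, because that score can stay high when little protein binds.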